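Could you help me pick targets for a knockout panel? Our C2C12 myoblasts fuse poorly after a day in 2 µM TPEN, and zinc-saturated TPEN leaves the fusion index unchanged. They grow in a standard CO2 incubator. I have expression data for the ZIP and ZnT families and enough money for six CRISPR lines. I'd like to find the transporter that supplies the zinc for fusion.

Hold the order until you know which metal you are chasing. At incubator oxygen levels, TPEN can pull Cu(I) off tight cellular ligands, because the captured copper is oxidized and held as Cu(II). Saturating TPEN with zinc blocks this as well, so your control would work equally well if fusion needed copper.

First, titrate the cell-permeant Cu(I) chelator PSP-2 and its copper complex for viability over your full exposure. Then score fusion in one experiment containing vehicle, TPEN, PSP-2, and PSP-2 loaded with equimolar Cu(I). Measure metals in parallel wells by inductively coupled plasma mass spectrometry.

Let the outcome choose your targets. If PSP-2 impairs fusion and the loaded form does not, include copper-handling genes such as Ctr1 and Atp7a, since your TPEN result no longer justifies a zinc-only panel. If PSP-2 lowers copper but spares fusion, proceed with your best-expressed zinc transporters and add zinc imaging, remembering that TPEN also removes manganese and iron. If the loaded complex impairs fusion, investigate off-target effects before making any lines.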